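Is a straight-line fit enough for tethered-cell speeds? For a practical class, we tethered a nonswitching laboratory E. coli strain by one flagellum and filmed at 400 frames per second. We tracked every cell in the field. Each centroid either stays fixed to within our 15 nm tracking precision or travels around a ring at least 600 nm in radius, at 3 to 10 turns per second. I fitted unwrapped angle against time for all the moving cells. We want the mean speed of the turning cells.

Keep your straight-line fits, divide each slope in radians per second by 2π, and average across cells. Report the standard deviation and the number of cells too.

This approach goes wrong when an orbit is about as small as the positional noise, as often happens with tiny beads on rotary motors. Many real rotors then look like blobs, so keeping only rings can select an unrepresentative, slow minority. Including the blobs loses turns through false crossings of the center. Such data call for selecting and timing rotors by the difference between forward and reverse power in the spectrum of x + iy.

Your smallest orbit, however, has a radius forty times your tracking error, and every moving cell is in the average. Noise will not carry a point across the center, and there is no group of ambiguous tracks being left out. You also have at least forty frames per turn, so unwrapping is safe. Look over the traces for pauses, state whether your speeds include them, and use the mean you get.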